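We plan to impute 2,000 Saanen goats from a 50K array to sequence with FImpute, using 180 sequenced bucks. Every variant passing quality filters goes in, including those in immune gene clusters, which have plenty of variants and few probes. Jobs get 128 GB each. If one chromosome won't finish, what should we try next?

Notice that in places you are asking very few observations to supply a great many unknowns. Wherever that happens, different underlying patterns can look identical, and inference can fail locally however good the remaining data are.

Your immune clusters probably have too few probes to separate their haplotypes. In sheep and cattle, one such region can make FImpute abort a whole chromosome. For goats this is a suspicion, but test it before blaming memory or abandoning the chromosome.

Before building inputs, count sequence variants and array markers in 1-Mb windows, and flag those that are variant-rich and marker-poor against the chromosome median. If a job aborts, remove its most extreme block from reference, targets and map, renumber the markers and rerun. It should finish if that block was responsible. Report the gap as untested, and keep the other blocks flagged, since they may impute poorly even in a completed run.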